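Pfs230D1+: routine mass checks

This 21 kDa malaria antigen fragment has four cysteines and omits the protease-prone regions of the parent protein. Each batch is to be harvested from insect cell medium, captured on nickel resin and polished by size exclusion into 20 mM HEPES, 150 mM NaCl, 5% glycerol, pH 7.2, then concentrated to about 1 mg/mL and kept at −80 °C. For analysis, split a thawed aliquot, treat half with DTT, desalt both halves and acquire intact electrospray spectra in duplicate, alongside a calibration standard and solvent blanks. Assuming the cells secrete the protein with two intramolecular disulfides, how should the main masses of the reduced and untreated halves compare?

Each disulfide removes two hydrogen atoms, so reducing both adds about 4.03 Da. At 21 kDa this is roughly 190 ppm, readily measured on a calibrated high-resolution instrument. Damage during freezing and thawing is unlikely to confuse the comparison. The fragment lacks the protease-prone regions, is stored at −80 °C in glycerol, and both halves come from the same thawed aliquot. Any minor clipping would give separate peaks, while aggregation would mainly lower the monomer signal without moving it. The main mass of the reduced half should therefore be about 4 Da higher than that of the untreated half, consistent with all four cysteines being paired within the molecule.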